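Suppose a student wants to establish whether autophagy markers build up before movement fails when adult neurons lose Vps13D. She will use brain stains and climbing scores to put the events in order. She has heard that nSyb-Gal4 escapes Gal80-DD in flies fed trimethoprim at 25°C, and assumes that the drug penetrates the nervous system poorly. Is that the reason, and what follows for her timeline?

The escape is real, but its cause is unsettled. Too little trimethoprim may reach neurons at 25°C, or Gal80-DD may simply cope better when there is less Gal4 to restrain. In either case, larvae with Vps13D RNAi acquire mitophagy defects and become adults that climb poorly on emergence. Both kinds of event on the student's timeline would have begun before its supposed starting point.

She can act without resolving the mechanism. Cooling reduces this driver's output and makes repression much more complete under either explanation. The procedure is to supply 1 mM trimethoprim at 18°C throughout development, then place newly emerged adults on plain food at 25°C. Their climbing begins normally and falls later.

Ordering events also requires a cellular baseline, because faint leak escapes behavioral tests. Even after cool rearing, day-1 brains contain excess Ref(2)p, which could be misread as the first step of adult disease. She should therefore measure Ref(2)p before induction and climbing on day 1 against a control RNAi, assign existing differences to development, and order only the changes that follow.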